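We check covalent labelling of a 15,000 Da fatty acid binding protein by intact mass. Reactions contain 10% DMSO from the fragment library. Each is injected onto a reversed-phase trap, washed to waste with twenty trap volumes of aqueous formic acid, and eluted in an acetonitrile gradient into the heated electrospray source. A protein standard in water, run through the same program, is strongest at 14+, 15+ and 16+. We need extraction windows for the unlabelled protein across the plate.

Use the windows from the standard.

Windows can need moving when DMSO enters the source with the protein. At roughly 5–15%, it can lower the charge even of an acid-unfolded protein, by two or three charges near the top of that range. Its low volatility is no guarantee of higher charge. The size and direction of the effect vary between labs, so anyone spraying such samples directly should measure a control at that concentration.

Here, the trap holds the protein while the DMSO washes to waste. Sample and standard reach the source in the same mobile phase, so no correction is needed.

1. Keep the wash, gradient and source settings used for the standard. The charge distribution depends on the conditions at the moment of spraying.
2. Run the standard at the start of the plate and sum the spectra across its elution peak. Record the whole envelope so that neither edge is lost.
3. Calculate its average charge as Σ(zI)/ΣI, where I is the intensity at charge z. This gives you one number for tracking drift.
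4. Confirm that 14+ through 16+ include the tallest peak, and that neither 13+ through 15+ nor 15+ through 17+ gives a greater sum. Summed intensity decides the choice because the mean and the tallest peak can differ.
5. Convert with m/z = M/z + 1.007, using the average mass. For 15,000 Da, centre the windows at 1072.4, 1001.0 and 938.5. Labelled protein needs its own windows, calculated with the adduct mass added.
6. Inspect the full envelope in the first compound-free reaction well. Agreement with the standard is a simple check that the wash is working.
7. Process the plate with these windows, then repeat the standard. An unchanged envelope shows that drift or carryover has not made the selection stale.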